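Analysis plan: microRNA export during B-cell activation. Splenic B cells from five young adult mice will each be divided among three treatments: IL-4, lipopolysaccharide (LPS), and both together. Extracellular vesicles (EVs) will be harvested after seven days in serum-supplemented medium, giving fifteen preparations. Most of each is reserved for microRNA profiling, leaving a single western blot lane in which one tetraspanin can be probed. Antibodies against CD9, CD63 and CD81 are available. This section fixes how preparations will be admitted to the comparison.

Marker choice. All fifteen preparations will be judged on CD9, the only one of the three tetraspanins expected to be dependable across these treatments.

| Treatment | Expected blot |
|---|---|
| IL-4 | CD9 is reliable, but CD81 and CD63 are not. |
| LPS | CD9 and CD81 are strong, and CD63 is weak. |
| Both | All three are strong. |

Although B cells express CD81, making it the admission test could selectively remove the IL-4 baseline. Requiring CD63 would also put the LPS arm at risk. Exclusions would then reflect treatment rather than preparation quality.

Isolation. Medium will be cleared successively at 250 × g (5 minutes), 2,000 × g (15 minutes) and 10,000 × g (30 minutes), then ultracentrifuged at 118,000 × g (70 minutes). Medium that has never held cells will be treated identically to reveal serum-derived CD9.

Pilot. The antibody will first be tried on one preparation per treatment. Should yields be low, a dilution series will set the minimum load.

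Blotting. Each lane will receive about 10 µg of EV protein in non-reducing SDS buffer, with cell lysate on the same gel. After Ponceau staining to confirm loading, membranes will be divided near 50 kDa. The lower strip will be probed for mouse CD9 (about 22–27 kDa) and the upper for calnexin (about 90 kDa), which indicates cell debris.

Admission. A preparation enters the analysis if CD9 clearly exceeds the medium control and calnexin is undetectable while visible in the lysate. A CD9-negative result will stand only after a known positive sample has been checked. No IL-4 preparation will be excluded for lacking CD81 or CD63.

Limitations. These expectations rest on sparse, qualitative evidence from mice whose CD63 reporter may exaggerate CD63 after activation. Undetected markers may still be present, and admission does not predict profiling quality. Any change in mouse age or culture length will require a pilot of all three tetraspanins.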